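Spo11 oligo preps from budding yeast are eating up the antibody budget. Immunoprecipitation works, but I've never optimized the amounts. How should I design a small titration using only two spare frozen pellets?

Pool both pellets into one lysate and split it, so that antibody is the only variable. Assuming each pellet is one normal prep from near peak break formation, make eight quarter-prep aliquots. Test your current antibody-to-lysate ratio and one half, one quarter and one eighth of it, each in duplicate. Scale beads and volume to a quarter too, keeping detergent, salt and incubation time unchanged. If your usual signal is weak, use four half-prep aliquots without duplicates.

Read out the Spo11-oligo complexes by your usual TdT labeling, with one master mix, one gel and an unsaturated phosphorimager exposure. A western alone is less useful because it mostly reports free Spo11.

Save the supernatants and immunoprecipitate them again with the full ratio, at least for the two most promising doses. Substantial signal in the second round shows that the first left material behind. If even the top dose does so, bead capacity or binding time may be limiting.

Choose the lowest dose giving about 90% of the plateau signal, and use roughly 1.5 times that for margin. If all doses look alike, adopt the lowest and try less alongside a future prep. Confirm once at full scale, and recheck for a new antibody lot or a mutant that makes more breaks.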